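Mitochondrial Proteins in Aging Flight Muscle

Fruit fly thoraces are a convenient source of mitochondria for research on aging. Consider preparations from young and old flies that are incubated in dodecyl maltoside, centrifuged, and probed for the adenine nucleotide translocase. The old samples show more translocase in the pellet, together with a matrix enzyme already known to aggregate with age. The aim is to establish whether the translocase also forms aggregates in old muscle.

The translocase spans the inner membrane, and nothing stronger than mild detergent has been used to free it. Under these conditions, its pellet band can include incompletely extracted membrane and loose assemblies alongside resistant aggregates. Age might increase any of them, so good solubility in young flies does not identify the cause. Nor does sharing a pellet with an aggregated enzyme.

The informative comparison is between sonicated and unsonicated portions of one extract. Adjust mitochondria of both ages to about 1 mg/mL protein in buffered saline with protease inhibitors, and incubate with 1.5% dodecyl maltoside for 30 minutes on ice. Withdraw an input sample and halve the remainder. Sonicate one half while it is still in detergent and has not yet been centrifuged. Applying sonication afterward, to a pellet in denaturant, cannot change what has already sedimented.

Eight 5-second pulses on ice, delivered without heating or foaming, make a reasonable starting point. Because instruments vary, adjust the power so that the aggregated enzyme remains insoluble in old samples while SOD2 and porin, provided they are unaffected, are extracted. When in doubt, raise the pulse count until the translocase's insoluble share levels off with these controls preserved.

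Centrifuge both halves at 20,000 × g for 20 minutes at 4°C and collect the supernatants. After two PBS washes, dissolve each pellet in its original lysate volume of buffered 8 M urea and 1% SDS, with an hour of vigorous mixing. Blot equal volumes and express insolubility as pellet/(pellet + supernatant). Confirm recovery against the input, and record overall abundance separately, as it may decline.

An age-related excess that withstands sonication supports aggregation. One that disperses while the enzyme remains is reported as detergent-insoluble but sonication-sensitive, with no implication of native folding. Retain the unsonicated values, because sonication can destroy weak assemblies, and keep gentle extraction for work on native complexes. The evidence behind this approach covers few proteins, so the paired measurement must establish how much is released in fly muscle.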